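Read quickly, a voltage-dye map of a paced mouse heart can suggest delayed conduction in the right ventricle. That wall is thin, however, and light from the septum behind it probably adds a late rise to the signal. A detector that cannot separate neighbours attributes both to whichever one is being studied.

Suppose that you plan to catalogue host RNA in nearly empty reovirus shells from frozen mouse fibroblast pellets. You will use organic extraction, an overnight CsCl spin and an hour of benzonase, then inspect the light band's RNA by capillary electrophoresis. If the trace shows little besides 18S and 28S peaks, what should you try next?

A band, like an optical pixel, reports everything at one position, so nearby material inflates the target's apparent contents. The shells stand for the wall, and co-banding cellular material for the septum. Pursuing trapped ribosomes could mean chasing RNA that lies outside. Unlike the heart signal, this trace has no telltale shape to expose the contribution.

Cellular RNA survives this entire procedure without capsids, although its carrier is unknown. Measure that background next.

1. Process equal numbers of mock-treated and infected cells together, ideally in three independent preparations.
2. Align the tubes and draw the mock at the light band's level.
3. Dialyse, digest and sequence identically. Record yields, since autoscaling magnifies tiny peaks.
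4. Retain candidates enriched at least eightfold over mock, with adjusted p below 0.01. Report unenriched rRNA as indistinguishable from background.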